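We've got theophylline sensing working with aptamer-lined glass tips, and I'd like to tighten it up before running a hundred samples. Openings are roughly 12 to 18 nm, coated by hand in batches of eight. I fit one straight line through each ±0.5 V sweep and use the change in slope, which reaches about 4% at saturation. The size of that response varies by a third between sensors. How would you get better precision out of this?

I would change the analysis first. These tips usually rectify, and the signal tends to lie on the branch passing less current, normally with the inner electrode positive. Aptamer switching changes both the DNA layer's charge density and, probably, how easily ions cross it. These effects add on the low-current branch but tend to cancel on the other. A single slope across ±0.5 V is dominated by the larger current, so it dilutes the signal.

The balance varies with the tip and buffer, so check it in your existing sweeps by plotting the fractional current change against voltage, ignoring the region near zero. Choose the voltage where the response is largest relative to the scatter of repeated blanks, probably near +0.5 V, and average over about 50 mV there. Also try the rectification ratio at ±0.5 V, which cancels much of the drift from temperature and conductivity. Confirm the better measure on a fresh batch, then fix it.

That should improve signal to noise, but some spread will remain, since 12 and 18 nm openings differ more than twofold in area. I would handle it in this order:

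- Normalise each tip to its own blank and saturating standard. If the normalised curves overlap, one shared binding curve will do. Otherwise, calibrate each tip at five or six concentrations.
- Standardise the reading. Allow a fixed time for binding to plateau, discard the first sweep and average the next five. If the sweeps show hysteresis, use voltage holds and read the settled current.
- Screen the tips. Aim for the narrow end of your range, where the DNA fills more of the opening. Start by keeping those within about 15% of the median bare resistance, and reject coated tips whose blank drifts by more than a tenth of their full response during a measurement.
- Tighten the coating if batches differ more than tips within a batch. Fresh silane, controlled humidity and fixed reaction times are the first things to address.

Match the salt, pH and temperature of standards and samples closely. Conductivity changes by about 2% per degree, which is half your present full signal.

For the hundred samples, dilute into the steep part of the curve, randomise the order, and run a blank and midrange standard every five to ten samples. Try one sample on three calibrated tips first, since their agreement will tell you how many replicates you need.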